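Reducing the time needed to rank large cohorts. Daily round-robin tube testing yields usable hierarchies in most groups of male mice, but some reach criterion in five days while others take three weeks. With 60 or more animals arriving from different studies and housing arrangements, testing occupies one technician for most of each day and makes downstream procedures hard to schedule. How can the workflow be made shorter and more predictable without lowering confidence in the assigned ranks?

Start by sorting past records by housing, which is the likeliest source of the spread. Established cagemates usually rank quickly because the tube reads out an existing relationship. Newly mixed males are still forming one, and males that meet only for testing may settle slowly, if at all.

Where housing allows, make at least two weeks together in unchanged groups of four an entry requirement, ideally grouping at weaning to limit fighting. Keep incoming cages intact. For males that must live singly, schedule a resident-intruder round robin first, since territorial encounters help ranks form. Each pair meets once in each home cage for 30 to 60 supervised minutes, making twelve encounters per set over about six days. This may not work in every lab, so check on a few sets that ranks hold and it saves time overall.

After two training days, run the six pairings once daily, balancing order and entry side, and stop each cage when its order has held for four consecutive days. Cap testing at about ten days, report unresolved cages, and enrol spares according to your past failure rate.

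Stagger 60 mice into three weekly batches of five cages. Each batch needs 30 bouts a day, roughly one to two hours, and downstream procedures can be booked for the cap date. Schedule cage changes just after the week's last session, since they can unsettle ranks.

If the slow groups prove to be established cagemates, look at which pairs reverse. When only the middle two swap, accept stable top and bottom animals wherever the study allows. Refusals or retreats before contact call for more training. Before adopting any shorter rule, replay it on your old data to see how often it recovers the final ranks.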